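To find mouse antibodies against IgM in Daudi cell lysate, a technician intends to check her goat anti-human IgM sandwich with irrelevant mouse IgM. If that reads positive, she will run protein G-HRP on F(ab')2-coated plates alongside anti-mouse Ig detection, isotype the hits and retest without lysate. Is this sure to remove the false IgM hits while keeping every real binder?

The deciding detail is that protein G discriminates by antibody class. Each reading arises roughly as follows:

Signal = antibody retained × detector response.

Mouse IgM is retained here regardless of specificity, even with adsorbed capture serum, so anti-mouse Ig reports it. Protein G's response to IgM is zero, so false IgM hits disappear, and true IgM binders disappear with them. Its response to some IgGs is small, so those need the anti-mouse Ig plate and isotyping to rescue them. She should proceed, treating this as an IgG screen, and advance the lysate-dependent IgG clones.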